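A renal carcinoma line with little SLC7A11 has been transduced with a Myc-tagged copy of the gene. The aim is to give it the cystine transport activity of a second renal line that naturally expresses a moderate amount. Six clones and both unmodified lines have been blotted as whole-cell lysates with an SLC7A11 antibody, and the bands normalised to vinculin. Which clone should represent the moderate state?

Start from what each measurement counts. The band, B, reflects all SLC7A11, wherever it sits. Uptake per unit of total protein, U, reflects only the fraction, f, working at the surface. Under fixed conditions, approximately:

U = k × f × B

Assuming the same k, equal uptake requires:

B(clone) / B(reference) = f(reference) / f(clone)

Matching bands therefore assumes equal working fractions. But SLC7A11 needs SLC3A2 to reach the surface, and other transporters already use that partner. Added SLC7A11 probably has to compete for it, lowering f even at moderate expression. The right clone should then have a stronger band than the reference.

Because f is unknown, measure transport directly:

1. Assay [14C]cystine uptake in unstressed parental, reference and engineered cells together, within the linear time range, using erastin to check specificity.
2. Divide background-corrected counts per cell by the parental value.
3. Choose the clone whose fold uptake matches the reference, however dark its band.

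The shortfall rests on a few C-terminally tagged lines, and competition is unproven. Compare U/B between clone and reference to estimate your own gap, and assume no fixed factor.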